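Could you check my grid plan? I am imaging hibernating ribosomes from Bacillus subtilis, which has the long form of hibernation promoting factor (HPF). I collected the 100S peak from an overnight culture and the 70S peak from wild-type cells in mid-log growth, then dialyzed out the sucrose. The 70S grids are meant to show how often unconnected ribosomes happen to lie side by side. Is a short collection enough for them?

Make that control from a strain lacking HPF or its C-terminal dimerization domain. Your wild-type 70S fraction may show abundant true 100S dimers, even from growing cells, and you would be scoring them as coincidences. Long HPF is itself a dimer, so a ribosome carrying it can sediment alone and probably capture a vacant partner after fractionation. Screen the dialyzed 70S sample for pairs with a repeating 30S–30S contact, and treat it as a possible second source of dimers. The evidence covers only one species and protocol, so let your own grids decide.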